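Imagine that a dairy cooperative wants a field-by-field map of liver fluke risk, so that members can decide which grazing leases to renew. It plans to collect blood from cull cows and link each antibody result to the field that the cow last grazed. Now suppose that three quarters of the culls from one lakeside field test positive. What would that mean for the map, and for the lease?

Most people would colour the field red and give up the lease. Yet the result shows only that those cows met fluke somewhere. In some heavily infected Danish dairy herds, old cows are positive while negative companions grazing beside them stay negative. They probably still carry flukes from their heifer years. If that applies here, the farmer could surrender good land and keep the source. Adding egg counts or antibody levels would not settle the date.

To map transmission, you need infections that you can place in time. Trace each age group's grazing and treatments, including rearing and dry periods. Identify untreated, seronegative cows before turnout, some of them destined for the dry-cow ground, and test them again about four weeks after housing. Do likewise with heifers.

If a good-sized group stays negative beside the lake, mark the field as low risk for that season. If cows convert there with no other grazing, fresh forage or other exposure, mark it red. Base the lease decision on that follow-up.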